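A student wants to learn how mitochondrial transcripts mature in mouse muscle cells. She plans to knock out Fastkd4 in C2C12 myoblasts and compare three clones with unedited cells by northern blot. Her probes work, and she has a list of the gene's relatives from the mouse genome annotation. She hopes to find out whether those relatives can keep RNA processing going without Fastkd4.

**1. She should first measure Fastkd4 and all its paralogs in her own myoblasts. How, and why?**

She should use RT-PCR and immunoblots beside mouse cells known to express each gene, blotting lysate and enriched mitochondria with a mitochondrial loading control. An annotated gene may be silent. Human HAP1 cells, for example, can lack FASTKD2, although findings vary between laboratories. Only testing will show whether her stock has a similar gap.

**2. How would an undetectable member change her plan?**

If it is Fastkd4, editing would remove nothing, so she needs an expressing line. If it is a paralog, all three clones would lack two members, possibly understating compensation. She should report this and restore the paralog in edited and unedited cells. A weaker knockout effect afterward would support compensation.

**3. What must she check once the clones grow?**

She should blot the family and RNA processing factors again, since losing one protein can deplete or boost another. Adding Fastkd4 back should reverse such shifts. She also needs translation measurements before equating less RNA with less function.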